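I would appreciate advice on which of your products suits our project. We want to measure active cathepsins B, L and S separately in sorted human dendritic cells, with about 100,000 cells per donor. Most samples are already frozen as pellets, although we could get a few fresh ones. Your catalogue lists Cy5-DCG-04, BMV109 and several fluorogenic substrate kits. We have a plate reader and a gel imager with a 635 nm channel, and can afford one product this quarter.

I would choose BMV109. It labels cathepsins B, L, S and X, which you can separate by size on a gel, and its Cy5 signal suits your 635 nm channel. It works in both lysates and live cells, and is quenched until it reacts, which helps with small samples.

Cy5-DCG-04 is a reasonable alternative if you will only use lysates and it is appreciably cheaper, but it is less suited to live cells. Substrate kits offer better throughput, but their selectivity overlaps too much to separate these three enzymes confidently with one kit.

For your first run, I would do the following:

- Lyse each pellet on ice in 15 to 20 µl of 50 mM citrate pH 5.5, 0.5% CHAPS, 0.1% Triton X-100 and fresh 4 mM DTT, without protease inhibitors. Spin briefly to clear it.
- Label with 1 µM probe for 30 to 60 minutes at 37 °C, boil in reducing sample buffer, and load everything into a narrow well on a 15% gel. Expect only a few micrograms of protein, so plan on one lane per donor.
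- Pretreat spare lysate with 20 µM E-64 to confirm specificity. Assign bands using CA-074 for B and low nanomolar LHVS for S, or by immunoblotting, if you can borrow the reagents. Size alone is unreliable because some forms run close together.
- Include a common reference lysate on every gel and normalise to total protein stain.

Sensitivity is the main uncertainty, particularly for L, which may be faint. Before using donor pellets, test 25,000, 50,000 and 100,000 spare cells, such as monocyte-derived dendritic cells, bearing in mind that these may give stronger signals. If L is undetectable, you may need to pool sorts.

Frozen pellets should work if they were unfixed and have not been thawed. Use the fresh samples to check freezing losses by splitting one and freezing half. You can also label live cells at 1 µM for one to two hours, but analyse those results separately.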